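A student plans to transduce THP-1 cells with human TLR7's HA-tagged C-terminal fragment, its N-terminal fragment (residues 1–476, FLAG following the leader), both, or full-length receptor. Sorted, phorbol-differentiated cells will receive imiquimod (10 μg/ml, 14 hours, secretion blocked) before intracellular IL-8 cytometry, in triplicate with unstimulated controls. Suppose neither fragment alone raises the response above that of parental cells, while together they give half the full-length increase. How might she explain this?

Let's start with what the cytometer sees, which is IL-8 accumulated inside each cell over 14 hours. That reports inflammatory signalling from any source. Phorbol raises IL-8, THP-1 cells have some TLR7 of their own, and imiquimod has effects independent of the receptor. However, the unstimulated controls account for differentiation, and the parental cells account for the other two. If the fragments could not cooperate, we would expect the pair to sit at the parental level, as each does alone. Double transduction could conceivably prime the cells, but it would have to amplify the imiquimod response substantially when neither single transduction does so at all. That seems unlikely.

Next, could FLAG be distorting the N-terminal fragment's folding or pairing? It is eight residues placed after the leader, a position that Toll-like receptors commonly tolerate. If it had disabled the fragment, we would see no rescue, and it is hard to imagine it creating an imiquimod-dependent one. At worst it trims the efficiency, which affects the value of one half but leaves the interpretation intact.

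Now let's draw the receptor. Human TLR7 is normally cleaved within its ectodomain, and the pieces stay associated, with both contributing to ligand binding. The C-terminal piece has the membrane anchor and signalling domain but an incomplete binding surface. The N-terminal piece has no means of signalling.

So we can explain her result as complementation: both fragments are needed, and when made separately they can assemble into a working receptor. The N-terminal piece may also help its partner fold and reach endosomes. Partial recovery is reasonable because two chains must be expressed in suitable amounts and find each other, whereas the full-length protein folds as one before being cut. We shouldn't read it as half the activity per receptor. FLAG–HA co-immunoprecipitation and endosomal localisation would test the proposed assembly and trafficking.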